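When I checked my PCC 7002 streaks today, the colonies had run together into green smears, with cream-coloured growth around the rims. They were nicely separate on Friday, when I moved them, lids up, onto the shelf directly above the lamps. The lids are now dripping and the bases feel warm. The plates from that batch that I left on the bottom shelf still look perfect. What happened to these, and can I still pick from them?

Heat from the lamps drove water out of the agar, and it condensed on the cooler lids and dripped back, spreading your colonies. The cream growth is probably heterotrophic bacteria, either already in the culture or washed in from the plate edges.

- Pick from the bottom-shelf plates, since the smears are no longer clonal. Check for cream growth under a dissecting scope first.
- If a smeared plate is irreplaceable, restreak from its cleanest green patch two or three times.
- Test your picks on A+ with glucose and yeast extract in the dark for a week, as the good plates may carry the same bacteria.

Incubate new plates surface-dry and lids down, lit from above or the side.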